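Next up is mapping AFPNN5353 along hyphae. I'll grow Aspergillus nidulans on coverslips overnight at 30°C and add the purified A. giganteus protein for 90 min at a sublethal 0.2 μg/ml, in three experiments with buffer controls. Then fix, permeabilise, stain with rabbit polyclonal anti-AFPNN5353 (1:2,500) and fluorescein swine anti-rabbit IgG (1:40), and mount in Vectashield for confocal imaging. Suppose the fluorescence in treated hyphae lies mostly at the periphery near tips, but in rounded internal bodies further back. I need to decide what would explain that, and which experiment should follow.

Rounded bodies behind the tip suggest vacuoles, which become larger and more spherical in older parts of a hypha. Older regions can also autofluoresce or bind antibody nonspecifically, but that would appear in the identically stained buffer controls. If those are dark at the same settings, the signal can be attributed to added AFPNN5353 or its immunoreactive fragments.

The simplest explanation is binding to the wall or membrane near growing tips, followed by endocytosis and delivery to late endosomes and vacuoles. Endocytosis is especially active just behind the apex, and 90 min is ample for that journey. One fixed time point cannot establish the order of events or identify the bodies, however.

The next experiment is a live pulse–chase with fluorescently labelled protein, checked for retained antifungal activity. Pulse for about 10 min, wash, and image over 90 min with FM4-64 for endocytic membranes and CMAC for vacuoles. Include latrunculin B and vehicle arms. Movement from the periphery into CMAC-positive bodies, blocked by latrunculin, would support endocytic delivery to vacuoles.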